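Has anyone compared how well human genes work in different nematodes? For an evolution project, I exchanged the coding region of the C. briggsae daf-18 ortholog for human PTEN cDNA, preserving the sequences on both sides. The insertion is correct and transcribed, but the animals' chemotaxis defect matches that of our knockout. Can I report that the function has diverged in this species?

Not yet. In C. elegans, transcribed PTEN can mimic a knockout when flanked by the native promoter and 3′ UTR, despite being functional at single copy. The working arrangement there is native promoter, GFP::T2A, PTEN, unc-54 3′ UTR and a retained downstream selection cassette. Reproduce it in full, as the responsible element has not been identified. It is established for only one gene in one species, so test your rebuilt line beside knockout and wild type on the same day. Even partial recovery, clearly above plate noise, would support conserved function.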